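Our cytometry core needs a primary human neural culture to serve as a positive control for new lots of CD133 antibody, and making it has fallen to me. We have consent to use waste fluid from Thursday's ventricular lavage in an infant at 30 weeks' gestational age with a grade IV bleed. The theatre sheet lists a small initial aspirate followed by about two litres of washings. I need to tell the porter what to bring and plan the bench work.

A rushed choice of the biggest container would probably give me a positive control in which most cells are negative. Washings tend to grow into cultures that are only about one quarter CD133-positive by the third passage. The bloody fluid standing in the ventricle beforehand gives more than twice that share. I therefore want the initial aspirate, taken gently before irrigation begins, with no washings added.

I will pellet it promptly at 370 × g for 10 minutes and plate it, red cells included, on poly-L-ornithine/laminin. My medium will be DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, heparin at 2 µg/mL, EGF and FGF2 at 20 ng/mL each, and LIF at 10 ng/mL. I will feed after 24–48 hours and passage at 12,000 cells/cm².

At passage 3, our current antibody lot should stain somewhere around 60%, with CD45 negative. Experience with this source is slight and infants differ, so I will also grow some washings in their own flask and stain both on reaching that passage.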